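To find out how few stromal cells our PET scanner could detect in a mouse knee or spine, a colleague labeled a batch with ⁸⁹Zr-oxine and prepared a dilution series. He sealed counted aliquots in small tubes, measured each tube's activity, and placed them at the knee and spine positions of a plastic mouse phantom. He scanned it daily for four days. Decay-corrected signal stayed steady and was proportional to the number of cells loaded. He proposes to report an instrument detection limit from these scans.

His approach is sound. Zirconium signal at the knee or spine becomes suspect in a living animal, where metal from dying cells travels through blood and binds to bone. That is the setting for deferoxamine, given before the cells and throughout imaging. Here the aliquots are sealed in tubes inside plastic. Even if every cell dies, the activity stays where he put it and still represents the number loaded. A chelator would change nothing.

He should finish the calibration in the ordinary way. He can draw identical regions over each tube and over blank positions, then fit signal against cell number for each scan day. A conventional detection limit is 3.3 times the standard deviation of replicate blanks divided by the fitted slope, with both on the same decay-correction basis. He should confirm that tubes near that limit are detected reliably.

The report should state activity per cell, scan duration and reconstruction settings. It should describe the result as a phantom limit, since tissue background and motion will reduce sensitivity in animals.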